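Dear student,

How far can a correction travel? An antibody assay detects a smaller fraction of egg in baked food at trace levels than at high ones, for reasons unknown. A correction from a concentrated sample therefore understates traces.

Likewise, mild acid protects dimethylaminoethyl acrylate polymers from breakdown much less than the rule for simple hydrolysis predicts, probably because neighbouring amino groups alter local conditions. Each prediction inherits its source's behaviour.

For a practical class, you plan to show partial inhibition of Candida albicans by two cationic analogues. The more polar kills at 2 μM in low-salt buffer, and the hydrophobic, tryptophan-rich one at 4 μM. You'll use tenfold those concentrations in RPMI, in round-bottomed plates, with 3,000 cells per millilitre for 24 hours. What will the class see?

You are applying one conversion to unlike substances, which hides their differences. Like the egg correction and the acid rule, your multiplier suits only certain cases. The tryptophan-rich peptide probably withstands salt better than it assumes, so expect clear wells there, and growth with the supposedly stronger peptide.

Evidence is sparse, but a polar analogue can require thirty times its buffer killing concentration, while its tryptophan-rich partner inhibits dilute cultures at just its own. Partial inhibition may take less than 4 μM. Rehearse each separately under class conditions, in twofold steps from 0.4 to 100 μM, and start from a quarter to a half of its 90% inhibitory concentration.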